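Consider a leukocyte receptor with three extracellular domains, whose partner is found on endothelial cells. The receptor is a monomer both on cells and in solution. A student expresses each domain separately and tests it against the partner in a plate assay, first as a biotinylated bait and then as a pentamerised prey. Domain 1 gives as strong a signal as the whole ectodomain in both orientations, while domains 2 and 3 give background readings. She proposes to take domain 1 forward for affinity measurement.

A hasty verdict that splitting the receptor had spoiled this screen would discard a sound result. That worry belongs to homodimeric receptors, whose isolated domains can fail on plates, possibly through lost pairing, yet bind by surface plasmon resonance (SPR). This receptor is a monomer, so there was no dimer to lose, and one domain reproduces its signal. The student should proceed. She should capture domain 1 and the whole ectodomain for SPR, inject freshly gel-filtered monomeric partner, and compare affinities. Similar values place the main site in domain 1.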